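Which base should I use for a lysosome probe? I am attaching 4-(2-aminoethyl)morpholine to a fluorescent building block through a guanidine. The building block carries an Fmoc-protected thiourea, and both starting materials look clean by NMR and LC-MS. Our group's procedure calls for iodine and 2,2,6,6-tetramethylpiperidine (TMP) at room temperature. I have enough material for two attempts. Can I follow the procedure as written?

**Best answer:** Iodine with TMP is the usual choice, and its flaw appears with secondary amines, such as a morpholino ring NH. TMP then competes for the carbodiimide intermediate despite its bulk, so a large excess of N-ethylmorpholine should replace it.

Your morpholine nitrogen, however, is already alkylated. The group that couples is the primary amine at the end of the ethyl chain, and TMP works well with primary amines. Follow your procedure as written, and confirm the product at a neutral mass of thiourea + amine − 33.99 Da.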